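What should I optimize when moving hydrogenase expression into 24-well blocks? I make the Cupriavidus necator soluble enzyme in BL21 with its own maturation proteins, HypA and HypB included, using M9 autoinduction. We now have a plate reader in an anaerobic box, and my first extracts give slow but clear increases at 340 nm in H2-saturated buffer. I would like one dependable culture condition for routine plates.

Spend your first block on a nickel series. BL21 takes up nickel poorly in wells just as in flasks, and the best supplement varies among labs, so verify any borrowed value.

Slow traces make 100 µM tempting. That much can benefit the IPTG-induced regulatory hydrogenase, even alongside a transporter. With your enzyme and medium, though, 1 µM is normally sufficient without any transporter, and 25–100 µM leaves activity flat or lower. The difference remains unexplained.

1. Prepare M9 with 0.1% glucose, 2% glycerol, 0.8% lactose, 5% LB, 100 µM ferric ammonium citrate and 1 µM riboflavin. Stay with autoinduction, since IPTG may give inactive soluble enzyme.
2. Assign three wells each to 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. Scatter them across the block, leaving three wells as sterile blanks.
3. Shake at 22–25°C for 36–40 hours and read culture density.
4. Break the cells under argon in buffer containing 50 mM succinate, and measure protein.
5. Follow H2-dependent NAD+ reduction, including 5 µM NADH to eliminate the lag. Seal the plate and use early linear rates, because H2 escapes.
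6. Calculate U/mg as (ΔA340 per minute × assay mL)/(6.22 × path length in cm × mg protein in the well). Determine the actual path length, which depends on fill volume.
7. Adopt the smallest dose that gives full activity, then try several harvest times. A few hours too long can cost most of the activity.

A good extract has roughly 2–3 U/mg. If every dose falls far short, examine induction, harvest and lysis. To reach about 4–7 U/mg, co-express the permease HoxN1 and repeat the series, expecting 25–100 µM to hurt both growth and activity. More nickel will not imitate the permease. It can partly rescue strains lacking HypA and HypB, but you already have both.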